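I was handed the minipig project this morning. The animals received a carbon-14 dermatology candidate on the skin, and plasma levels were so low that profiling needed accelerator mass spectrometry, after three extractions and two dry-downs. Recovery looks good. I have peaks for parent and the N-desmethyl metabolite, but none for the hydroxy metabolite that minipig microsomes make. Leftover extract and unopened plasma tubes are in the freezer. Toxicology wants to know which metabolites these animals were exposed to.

My first impulse is to cross off the hydroxy metabolite, but what does good recovery actually tell me? It says that the label came through, in whatever molecule. If the hydroxyl sits on the N-methyl carbon, the workup could have driven off formaldehyde, and I would be counting that metabolite as N-desmethyl. Reinjecting the leftover extract alone would only show me the same altered mixture.

So I need the unopened tubes. I will thaw a set covering the profiled times, precipitate once with cold acetonitrile, and take the supernatant straight to high-resolution LC-MS, with the old extract in the same run. My search will cover all the microsomal products, including the +15.995 and −14.016 Da shifts, checked by retention and fragmentation. I will divide each signal by the parent signal.

If only fresh plasma shows the hydroxy compound, I will tell toxicology that it circulates at an unknown level and that N-desmethyl exposure may be overstated. The precedent is slim, so I will also spike incubate into blank plasma and try both preparations to see whether it converts.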